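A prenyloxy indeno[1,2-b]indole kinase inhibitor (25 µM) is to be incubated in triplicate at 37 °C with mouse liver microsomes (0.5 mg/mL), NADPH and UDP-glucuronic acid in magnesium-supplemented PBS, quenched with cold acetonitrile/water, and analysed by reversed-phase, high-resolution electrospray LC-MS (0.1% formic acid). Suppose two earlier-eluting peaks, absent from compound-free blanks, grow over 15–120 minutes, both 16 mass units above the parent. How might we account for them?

On entering the warm incubation, this lipophilic molecule will partition into microsomal membranes and meet cytochromes P450 supplied with NADPH. It presents exposed allylic methyl groups, a prenyl double bond and several ring positions. Adding one oxygen at any of these gives +15.995 Da and usually a more polar product that elutes earlier. Loss of the prenyl group would instead give −68.063 Da.

The molecule also spends up to two hours in aerated buffer, then waits in the quenched extract before passing through the electrospray source, so non-enzymatic oxidation deserves consideration. Oxidation in the source occurs after separation and would appear at the parent's retention time, so it cannot explain two earlier peaks. Stock impurities or oxidation after quenching would not track incubation time. Autoxidation during incubation could, and compound-free blanks do not exclude it, but a prenyl ether should oxidise slowly at neutral pH and 37 °C compared with its turnover by active P450s. An incubation without NADPH would readily confirm this.

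Once hydroxylated, the molecule could be glucuronidated, adding a further 176.032 Da. However, the transferases face the microsomal lumen, and without a pore former such as alamethicin, access to UDP-glucuronic acid is restricted. Accumulation of unconjugated products is therefore unsurprising, and the cold acetonitrile stops further turnover.

The two peaks are most likely isomeric mono-oxygenated metabolites formed by P450s, probably through hydroxylation at two different sites. The prenyl methyl groups and the indenoindole ring system are reasonable candidates, with prenyl epoxidation an alternative of identical mass. Accurate mass should confirm one added oxygen, and MS/MS can narrow down its location: loss of unmodified C5H8 leaving a core ion shifted by +16 places it outside the prenyl group, whereas loss of C5H8O leaving an unchanged core places it on that chain. Exact positions would require standards or NMR.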